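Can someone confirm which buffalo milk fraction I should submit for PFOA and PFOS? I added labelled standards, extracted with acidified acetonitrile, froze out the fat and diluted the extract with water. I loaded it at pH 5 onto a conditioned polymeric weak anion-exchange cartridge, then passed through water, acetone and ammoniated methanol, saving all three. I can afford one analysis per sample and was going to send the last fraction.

Yes, send the ammoniated methanol.

The time to worry about an acetone wash is when the sorbent is magnetite coated with primary-secondary amine, known as Fe3O4-PSA. Those particles can let go of long-chain PFAS in organic solvent alone, so the acetone becomes the sample and a later basic eluate probably holds little.

You used a weak anion-exchange cartridge. At your loading pH its amine groups are positively charged, and they keep hold of the PFOA and PFOS anions while an organic wash removes neutral material such as residual fat. Ammonia then neutralises the amines and releases the acids into the methanol. Your last fraction is therefore the one that should contain them, and you have no reason to pay for analysis of the acetone.

Carry on with your normal procedure. Concentrate the eluate under nitrogen as the receiving lab requests, and pack it in polypropylene vials without PTFE-lined caps. Include your usual procedural blank and spiked milk control, and tell the lab which labelled standards you added and in what amounts.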